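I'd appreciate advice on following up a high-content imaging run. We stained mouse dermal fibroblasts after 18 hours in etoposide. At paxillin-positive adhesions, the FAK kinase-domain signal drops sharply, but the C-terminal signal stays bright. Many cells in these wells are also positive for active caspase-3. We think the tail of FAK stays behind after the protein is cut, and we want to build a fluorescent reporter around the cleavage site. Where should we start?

Start by finding out whether that C-terminal signal can arise in cells with no full-length FAK. DNA damage can switch on an internal promoter for FRNK, a roughly 40 kDa protein that matches FAK's tail and also occupies adhesions. If FAK is lost independently, replacement looks just like cleavage, even in wells with active caspases.

1. Map both epitopes against FRNK. Blot parallel wells across a time course to find when a small C-terminal band is clear.

2. Run the most informative control. Obtain cells with an upstream FAK exon disrupted, and check that the internal transcription unit survives. Image and blot them with and without etoposide, retaining both FAK antibodies and paxillin for imaging. If treatment brings up the band and C-terminal adhesion staining, that material was never part of FAK.

3. Add QVD-OPh to your ordinary cells and verify the block, for example by loss of PARP cleavage. FRNK should persist, whereas a caspase product should disappear.

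4. Give actinomycin D at 0.2 µg/mL or cycloheximide at 5 µg/mL together with etoposide. Either suppresses FRNK, but both can alter apoptosis, so treat this as supporting evidence.

5. Use RT-PCR to measure FRNK's unique noncoding first exon, a FAK-only region and a shared region. Induction predicts a rise, no change and a rise, respectively. Shared primers alone cannot tell you which transcript changed.

6. If these tests point to FRNK, delete its specific noncoding region. The induced band should vanish while FAK remains expressed.

7. Investigate the fading kinase signal separately. LAMP2 colocalization and protection by E64d would suggest lysosomal disposal, although E64d inhibits calpains too.

Many lines do not induce FRNK, and FAK really is cleaved in some settings. Build the reporter if your small product proves to need both FAK and caspases.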